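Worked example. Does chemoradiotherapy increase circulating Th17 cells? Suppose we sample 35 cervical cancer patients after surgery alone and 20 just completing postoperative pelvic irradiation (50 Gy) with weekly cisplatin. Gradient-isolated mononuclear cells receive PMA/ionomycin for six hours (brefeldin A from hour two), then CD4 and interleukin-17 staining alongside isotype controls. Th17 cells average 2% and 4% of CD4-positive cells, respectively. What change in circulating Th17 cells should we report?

Let's follow a CD4 T cell through treatment. For about five weeks, it passes through pelvic vessels, nodes and marrow that are irradiated each weekday, with cisplatin added weekly. Lymphocytes are very radiosensitive, so many of these cells die before we draw blood. Our 4% is a share of the survivors, whereas our 2% is a share of a largely intact population.

How much depletion would change the reading? A halving of the CD4 count would cancel the apparent doubling, and losses of roughly half to three quarters are plausible at the end of this treatment. For illustration, 2% of 800 CD4 cells per microlitre is 16 Th17 cells, while 4% of 250 is only 10. Th17 cells need only survive better than their neighbours for the percentage to rise.

Now we follow the survivor into the dish. PMA makes it internalise CD4, so over six hours it may slip out of our gate, something isotype controls cannot reveal. This can distort the percentages, but both groups get the same stimulation, and creating a twofold difference would require strongly unequal, subset-selective loss. That is less likely than a real shift in composition. Gating on live CD3-positive, CD8-negative cells would help us check.

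We should report that the Th17 share of CD4 cells is twice as high after chemoradiotherapy, 4% versus 2%, a difference of two percentage points. We cannot report an increase in circulating Th17 numbers, which are probably unchanged or lower. To settle that, we multiply each patient's fraction by an absolute CD4 count from unstimulated whole blood taken at the same draw, then compare cells per microlitre.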